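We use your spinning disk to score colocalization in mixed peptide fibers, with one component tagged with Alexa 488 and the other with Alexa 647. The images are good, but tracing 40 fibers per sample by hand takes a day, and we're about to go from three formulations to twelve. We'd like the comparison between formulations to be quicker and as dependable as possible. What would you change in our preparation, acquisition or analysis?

I'd automate the tracing first, and spend the time saved on independent preparations and a dye swap. Your images are already good, and variation between preps is likely to limit the comparison more than fiber count.

1. Make three independent preps per formulation on different days, with the same labeling fractions, aging and time after dilution. Use glass-bottom multiwell plates, and dilute until fibers rarely cross, since crossings are the main obstacle to automatic tracing.
2. Put all twelve formulations in each session in shuffled positions. Include a coassembled control, such as one peptide carrying each label, and separately assembled fibers mixed just before imaging. These define your practical upper and lower limits. Check single-color wells once for background and bleed-through.
3. Acquire 10 to 20 preset fields per well with autofocus, taking the channels sequentially at fixed, nonsaturating settings. Image multicolor beads each session for registration, and a uniform dye solution for flat-field correction.
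4. Batch the tracing in Fiji with Ridge Detection, or Tubeness followed by thresholding and skeletonizing. Detect fibers in both channels and merge the masks, because tracing in one color misses fibers containing only the other. Exclude junctions, clumps and segments under about 2 µm.
5. Measure both background-subtracted intensities along each fiber in a band 3 to 5 pixels wide. Use the fraction of fiber length positive for both colors as your main score, with thresholds fixed from the controls, and plot per-fiber intensity ratios alongside it. Pearson alone can be low for uniformly mixed fibers because there is little variation to correlate.
6. Validate against your three hand-traced formulations, then freeze the settings. Save an overlay of every mask for a quick visual check, and treat each prep as one replicate in the statistics.
7. Swap the dyes, starting with your current three formulations, and compare means and distributions. Labels may perturb each peptide differently, a bias that replicates can't remove, though your Alexa pair may be unaffected. If swapping changes the order, or shifts scores as much as formulations differ, rank qualitatively using unlabeled samples instead. Mixing is suggested by CD departing from the weighted sum of the pure spectra, together with the components' hydrogen/deuterium exchange rates converging by mass spectrometry.

If ridge detection struggles, train ilastik on a few images. If fibers won't separate, compare masked Manders coefficients against the controls, remembering that bundles can look coassembled at this resolution.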